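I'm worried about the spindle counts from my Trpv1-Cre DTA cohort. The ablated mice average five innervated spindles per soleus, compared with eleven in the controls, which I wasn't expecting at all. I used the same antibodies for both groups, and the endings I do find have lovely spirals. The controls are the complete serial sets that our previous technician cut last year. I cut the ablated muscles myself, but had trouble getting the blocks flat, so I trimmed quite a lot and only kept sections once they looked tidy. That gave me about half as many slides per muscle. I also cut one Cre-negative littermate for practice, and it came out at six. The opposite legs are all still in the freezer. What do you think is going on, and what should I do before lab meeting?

Most likely the missing spindles were trimmed away. You kept half as many sections and found about half as many spindles, and your Cre-negative littermate, which should have no ablation, gave nearly the same count. Eleven is about right for a complete soleus. The intact spirals are reassuring too, although these counts can't exclude a small real loss.

Before lab meeting, recount a few of the old controls using only a stretch of sections comparable to yours. If they drop to five or six, sampling can explain the gap. Don't simply double your counts, because spindles are unevenly distributed and span many sections.

Then cut the opposite legs, ablated and Cre-negative together, with the genotypes coded. Practise on spare muscle first. If the tissue is fixed and not yet embedded, cryoprotect it in 30% sucrose and freeze it straight against the bottom of the mould. Collect every section, however ugly, record any losses, and follow each spindle through the series so that you count it once. If complete sets still differ, check DRGs for loss of parvalbumin-positive neurons. Trpv1-Cre does recombine in some embryonic proprioceptors, but these mainly supply back muscles, so I'd expect soleus to be spared. If you later want to claim that proprioceptors in general survive, count erector spinae spindles and thoracic DRGs too.

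At the meeting, show all three numbers alongside the section counts, and say that genotype is confounded with sectioning and a matched repeat is next.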